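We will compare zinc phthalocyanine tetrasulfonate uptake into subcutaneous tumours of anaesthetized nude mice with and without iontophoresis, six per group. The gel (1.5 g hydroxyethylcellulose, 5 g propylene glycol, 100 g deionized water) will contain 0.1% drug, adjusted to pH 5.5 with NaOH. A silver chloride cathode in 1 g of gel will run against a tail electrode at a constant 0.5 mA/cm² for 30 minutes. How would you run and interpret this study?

The polarity is right, because the sulfonates remain negatively charged at pH 5.5 and the cathode will repel the drug into the skin. Silver chloride also avoids the pH drift of water electrolysis. It does release competing chloride, roughly 9 µmol per square centimetre over this run, against roughly 1 µmol of drug in the gel. That will lower delivery efficiency, but passive entry of such a large, highly charged molecule is so poor that even a small share of the current should improve on it.

Randomize mice with similar tumour sizes, and give controls the same gel, electrodes and anaesthesia without current. Use a saline-wetted silver anode on the tail, keep the animals warm, and check that the current holds. At 30 minutes, clean the surface, dissect the tumour away from the overlying skin, and measure extracted drug fluorescence against standards in tumour homogenate.

The design is sound. Compare drug per gram of tumour, with each mouse as one replicate, and read a higher level with current as iontophoretic enhancement of delivery.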